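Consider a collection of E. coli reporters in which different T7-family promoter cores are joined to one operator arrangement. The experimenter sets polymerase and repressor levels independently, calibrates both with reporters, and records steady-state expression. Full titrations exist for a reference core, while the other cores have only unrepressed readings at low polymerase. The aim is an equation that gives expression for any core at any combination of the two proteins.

Let polymerase level T and core constant K_A define the drive, x = T/K_A. Give the empty promoter weight 1, the polymerase-bound state weight x^m, and the state bound by repressor, at level R, weight (R/K_R)^n. If these states exclude one another, output is background β plus maximum α times the active fraction.

As R grows, that fraction vanishes, so every core should fall to β. Real promoters stop higher, by an amount proportional to x, which no shared constant floor can represent. We therefore add an empirical term, whose mechanism remains unproven:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

It stands outside the fraction because it neither yields to repressor nor saturates with activation.

After checking constructs for activity without polymerase, fit α, β, K_A and m without repressor. A repressor titration then gives K_R, n and δ = (floor − β)/x, provided R still rises along the plateau. These three belong to the repressor and operator arrangement, so each new core needs only K_A. Verify that floor minus β stays proportional to x for another core and polymerase level.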